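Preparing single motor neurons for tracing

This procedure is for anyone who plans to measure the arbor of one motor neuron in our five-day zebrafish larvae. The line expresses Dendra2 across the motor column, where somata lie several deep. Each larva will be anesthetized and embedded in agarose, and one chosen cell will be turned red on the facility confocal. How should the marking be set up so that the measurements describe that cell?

1. Mount the target close to the coverslip, because the converted zone thickens with depth.
2. Fit the 60x NA 1.30 silicone objective. Lenses of NA 1.05–1.25 give zones roughly two to three times as wide.
3. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW, measured at the sample. Blue primes Dendra2 and red converts it. Together they can mark one spinal neuron on an unmodified FV1200, whereas the customary 405 nm light can mark cells at other depths and add their processes to your tracing.
4. In a spare larva, scan both lines simultaneously over a 4–5 µm circle on the soma, at 2 µs per pixel, for several seconds to a minute. Repeat on several cells.
5. Convert several others with 405 nm at the same working depth. Match the red brightness without saturation, so that the comparison is fair.
6. Inspect side views, since a top view can hide stacked red cells.
7. Keep 405 nm if both methods leave neighbors clean. If both spread, try a shallower target before considering a beam-separating filter. If only blue plus red is clean, use it for the experiment.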